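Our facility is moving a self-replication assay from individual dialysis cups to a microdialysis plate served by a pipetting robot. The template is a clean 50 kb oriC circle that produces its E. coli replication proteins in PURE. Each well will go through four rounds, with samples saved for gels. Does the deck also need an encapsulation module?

A quick assessment would demand encapsulation, wrongly assuming that shared proteins guarantee takeover by small circles. Those circles must first form, probably by breakage and religation, and crowding can suppress their appearance. Have the robot supply 8% (w/v) dextran 200,000 to every reaction and reservoir in every round. Dilute each transfer by its full-length fold amplification. Because your plate format is untested, include dextran-free wells for all four rounds and compare the gels. Consider the module only if smaller bands build up despite dextran or you need much longer runs.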